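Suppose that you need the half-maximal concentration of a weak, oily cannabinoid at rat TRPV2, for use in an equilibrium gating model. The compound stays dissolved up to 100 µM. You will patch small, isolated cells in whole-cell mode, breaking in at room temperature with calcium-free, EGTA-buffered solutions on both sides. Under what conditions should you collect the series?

Calcium-dependent desensitization is the familiar concern with TRPV channels, but these solutions already deal with it.

The harder requirement is reaching equilibrium when the driving stimulus cannot be raised. How far a system moves and how soon it gets there are distinct properties, so an amplified response may still be sampled prematurely. In rat TRPV2, previous heat activation supplies the amplification, yet a weak cannabinoid's current at 25 °C can continue to rise for minutes. Why is not understood. Brief applications would feed underestimated currents into the fit, and a false constant into the model.

The practical solution, established so far for only one agonist, uses two temperatures. Prime the cell with a single ramp to about 60 °C in the absence of agonist. Then keep it at 42 °C, beneath the threshold for heat activation, while recording a baseline and ascending concentrations. Fit the baseline-subtracted currents only after checking that they level off both within each application and across the highest concentrations.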